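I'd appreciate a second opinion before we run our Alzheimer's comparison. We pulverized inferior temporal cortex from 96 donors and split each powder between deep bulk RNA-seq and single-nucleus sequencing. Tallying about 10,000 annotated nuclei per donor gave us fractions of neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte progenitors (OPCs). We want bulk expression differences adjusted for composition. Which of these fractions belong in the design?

Most analysts would account for every population, and that is right here. The reason to drop OPCs arises when BRETIGEA scores them from bulk expression, where their markers share little signal and different subsets give different answers. Your fractions come from individually classified nuclei in each donor, so they do not depend on markers covarying across bulk samples.

Keep OPCs. Since the fractions total one, use neurons as the reference and enter the remaining five with diagnosis, batch, RNA integrity, age and sex. Then test the diagnosis coefficient as usual.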